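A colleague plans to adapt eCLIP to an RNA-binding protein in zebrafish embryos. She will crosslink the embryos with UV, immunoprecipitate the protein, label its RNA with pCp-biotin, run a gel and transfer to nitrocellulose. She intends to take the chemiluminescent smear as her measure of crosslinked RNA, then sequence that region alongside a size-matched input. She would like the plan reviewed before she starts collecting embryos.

The usual practice is to count the whole smear as crosslinked RNA, but some nitrocellulose shows label even when the sample never saw UV. In eCLIP from human HepG2 and K562 cells, this typically amounts to a tenth of the crosslinked signal on affected membranes. Embryos may behave differently, so she should measure their background directly.

I would add one sample. She should divide a pool of embryos equally, irradiate only one half, and immunoprecipitate and label both. After transferring them side by side to her intended membrane, she should compare the signals within the region she will cut out.

If the unirradiated lane exceeds about a fifth of the other, a rough and unvalidated guide, she should also make libraries on a lower-background product. Enrichments and significant peaks should then agree between products about as well as between replicates.

Her size-matched input should stay, since input-normalized enrichments generally agree across membranes in the human cells. If she sees a faint control beside a clear crosslinked smear, she should keep the membrane and sequence.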